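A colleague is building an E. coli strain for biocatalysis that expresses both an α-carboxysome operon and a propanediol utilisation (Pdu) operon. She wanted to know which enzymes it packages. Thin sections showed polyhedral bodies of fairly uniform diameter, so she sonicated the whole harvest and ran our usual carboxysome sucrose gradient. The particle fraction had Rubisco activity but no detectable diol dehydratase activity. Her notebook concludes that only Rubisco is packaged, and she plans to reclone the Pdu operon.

The recloning should wait. A carboxysome preparation can miss the entire Pdu population, even when the particles are alike in size and share shell proteins. Her result could therefore come from a strain that packages both enzymes well.

She should grow a fresh culture and divide it before lysis. One half goes through her carboxysome procedure exactly as before. The other goes through the standard Pdu procedure: gentle lysis with B-PER II and lysozyme in high-salt propanediol buffer, clarification at 12,000 × g for 10 minutes, and pelleting at 20,000 × g for 20 minutes, followed by washing, resuspension and brief clearing spins. She should keep each protocol unchanged, because nobody knows what makes them selective.

Both preparations then need both enzyme assays, blots for both shell families and electron microscopy. If dehydratase is still missing, she should trace it through the lysate and discarded fractions.

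The evidence for this selectivity is limited to Salmonella. Putting each single-operon E. coli strain through both procedures will show whether it holds in her host.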